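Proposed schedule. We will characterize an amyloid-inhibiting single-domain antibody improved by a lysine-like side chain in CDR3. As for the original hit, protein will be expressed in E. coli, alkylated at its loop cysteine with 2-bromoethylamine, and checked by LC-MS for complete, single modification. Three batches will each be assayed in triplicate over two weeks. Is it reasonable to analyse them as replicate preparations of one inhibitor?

Review. A chemically installed mimic raises the question of whether the reaction changes more than the side chain, since one mass can then conceal several species. When this same side chain is made from dehydroalanine and cysteamine, the product is a D/L mixture. Its ratio is invisible to LC-MS, and the D form is one possible reason why such gains can elude encoded lysine.

That mixture arises only because the alpha carbon loses its configuration. Your reagent reacts at sulfur, so the original hit and all three batches retain the L residue. Treat them as replicate preparations, average the wells within each, and report variation across batches. The schedule can stand.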